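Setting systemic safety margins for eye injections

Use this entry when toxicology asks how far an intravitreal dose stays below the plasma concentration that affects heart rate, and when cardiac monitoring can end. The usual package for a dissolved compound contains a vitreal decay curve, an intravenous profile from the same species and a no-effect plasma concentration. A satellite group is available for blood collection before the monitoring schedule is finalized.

Both answers depend on when drug reaches blood. An intermediate stage after the vitreous can shift even a rapidly cleared small molecule's peak from about 2 hours to 10–24. Ignoring such a stage can roughly double the predicted peak and end monitoring too soon.

1. Fix the independently measured parameters so that they cannot disguise a delay. Vitreal decay gives k1. Intravenous data give distribution rates k3 and k4, elimination rate k5 and central volume V. Weight proportionally so that low concentrations count.

2. Write the model for vitreal (A), transit (B), central (C) and peripheral (P) amounts:

   dA/dt = −k1·A

   dB/dt = k1·A − k2·B

   dC/dt = k2·B − (k3 + k5)·C + k4·P

   dP/dt = k3·C − k4·P

   Start A at the total dose across eyes and everything else at zero. Concentration is C/V. Drop P if intravenous decline is monoexponential.

3. Simulate both timings, because other drugs peak well within one vitreal half-life. For direct transfer, send k1·A straight into C. For slow transit, try k2 = k1/3, k1 and 3·k1.

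4. Sample densely from the first hour through three vitreal half-lives, with a tail to six. This matters most, since neither existing dataset determines k2. If the first sample is highest, the peak may have preceded it.

5. Fit k2 to the satellite plasma data, sharing it across doses once proportionality is confirmed. Refit V only if it was imprecise, and check that it stays within its original confidence interval.

6. Compare each model's rise, peak and tail against the observations. Evidence for transit is narrow and inconsistent across labs, so check every compound and species. Total area cannot decide, because both models give dose/clearance. Direct transfer suffices when k2 greatly exceeds k1.

7. Divide the no-effect concentration by the supported model's peak to obtain the margin, and monitor until concentrations are clearly falling. Depots, ocular metabolism or nonlinear clearance need extra terms first.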